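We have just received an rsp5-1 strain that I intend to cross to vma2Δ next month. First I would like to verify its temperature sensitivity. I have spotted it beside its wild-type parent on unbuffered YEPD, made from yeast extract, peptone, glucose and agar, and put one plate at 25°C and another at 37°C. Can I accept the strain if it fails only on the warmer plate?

A temperature is restrictive for an allele on a particular medium. For rsp5-1, this matters on YEPD buffered to pH 5 with potassium succinate and phosphate, which lets the single mutant grow at 37°C. Your plates are unbuffered, so the usual reading applies and you can proceed as planned.

Incubate for two to three days, then compare matching dilutions. The parent should grow at both temperatures. The mutant should grow at 25°C and show little or no growth at 37°C. Look mainly at the dilute spots, since a heavy inoculum can leave a film without sustained division.

If you see that pattern, record the strain as temperature sensitive and freeze a stock from cells grown at 25°C. If the mutant grows well on the warmer plate, check the incubator with a thermometer and verify the strain's identity. If the parent also fails, check the temperature and plates before drawing any conclusion about the allele. You need no additional medium to answer this question.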